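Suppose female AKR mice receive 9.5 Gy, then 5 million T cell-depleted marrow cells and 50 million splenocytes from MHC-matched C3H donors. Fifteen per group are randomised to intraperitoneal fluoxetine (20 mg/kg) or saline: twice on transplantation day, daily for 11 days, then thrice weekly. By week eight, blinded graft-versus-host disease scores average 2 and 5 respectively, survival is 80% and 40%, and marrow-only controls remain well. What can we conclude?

I read disease scores in this kind of model on the assumption that donor cells engraft and recognise the host. C3H and AKR share H-2k but differ in minor antigens, so recognition is expected, and the healthy marrow-only controls point to splenocytes as the cause of illness.

Could fluoxetine simply be preventing engraftment? After 9.5 Gy, an MHC-matched graft with 50 million splenocytes faces little resistance. Marrow failure would cause early deaths, whereas survival improved. The drug would have to promote both graft loss and host recovery in many mice, which seems unlikely. Staining for donor Thy1.2 against host Thy1.1 could document chimerism, and I would expect it to be high in both groups.

The survival readout also assumes otherwise healthy hosts, and AKR mice develop thymic lymphoma. That mostly occurs after six months of age, though, and the controls stayed well.

I conclude that this fluoxetine regimen reduces clinical graft-versus-host disease through week eight, most likely by dampening the donor response. Survival points the same way, although 12 versus 6 of 15 is borderline evidence alone. The cellular mechanism and preservation of graft-versus-leukaemia activity remain untested.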